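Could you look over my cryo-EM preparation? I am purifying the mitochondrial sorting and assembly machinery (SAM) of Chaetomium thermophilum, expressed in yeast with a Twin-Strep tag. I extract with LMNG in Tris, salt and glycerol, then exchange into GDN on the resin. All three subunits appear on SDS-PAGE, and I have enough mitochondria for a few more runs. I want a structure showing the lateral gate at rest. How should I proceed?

The usual route is to keep that buffer and discard unwanted particles later, but it can waste much of your sample. Extracted SAM can form artificial inverted dimers through its barrel edge strands. Their gates are open, so keeping them would confound your resting structure.

Suppress pairing from the start, and process a portion without additive as a control.

1. Add 200 mM arginine to cold extraction buffer, recheck that the pH is 8.0, and add 2% LMNG last. Solubilize for 1.5 hours.
2. Keep 200 mM arginine in the Strep-Tactin wash and elution buffers.
3. Run size exclusion without arginine in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN, then concentrate to 5–6 mg/mL.
4. Compare both concentrated samples by blue-native PAGE, confirm all subunits by SDS-PAGE, and inspect class averages for remaining pairs.

Expect enrichment of single complexes rather than complete conversion. If the gain is poor, screen other additives for delayed unfolding and aggregation during heating, then test the hits at extraction using the same native gel.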